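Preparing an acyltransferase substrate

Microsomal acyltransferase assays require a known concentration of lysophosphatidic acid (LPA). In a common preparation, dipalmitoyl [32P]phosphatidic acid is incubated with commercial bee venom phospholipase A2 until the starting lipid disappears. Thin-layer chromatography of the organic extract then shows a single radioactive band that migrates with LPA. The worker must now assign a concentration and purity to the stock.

Measure the LPA recovered, and stain for unlabelled lipids before claiming purity. Some venom preparations convert LPA to monoglyceride, probably through contaminating phosphatase. The label escapes into the aqueous phase, so a lone radioactive band proves neither full yield nor purity. Divide the LPA counts by the precursor's decay-corrected specific activity to obtain moles. Develop a second plate in hexane/diethyl ether/acetic acid (60:40:1) with monoglyceride and fatty acid standards, and spray it with primuline. Where monoglyceride is present, isolate the LPA by preparative chromatography. No typical loss is established, so examine each enzyme lot.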